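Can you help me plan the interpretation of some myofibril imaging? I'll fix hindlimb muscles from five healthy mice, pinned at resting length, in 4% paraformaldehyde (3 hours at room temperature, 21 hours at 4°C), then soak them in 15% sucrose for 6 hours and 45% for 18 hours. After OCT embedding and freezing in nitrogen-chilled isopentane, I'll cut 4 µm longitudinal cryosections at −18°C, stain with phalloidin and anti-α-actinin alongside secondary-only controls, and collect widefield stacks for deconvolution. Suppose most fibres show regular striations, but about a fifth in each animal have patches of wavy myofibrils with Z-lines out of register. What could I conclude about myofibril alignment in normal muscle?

I first want to know whether the waviness existed before cutting. Fixation can buckle slack fibres, but pinning at resting length should limit that, and the sucrose should keep ice damage small.

That sucrose worries me at the blade, though. As a 45% solution freezes, it leaves a concentrated syrup that only turns glassy below roughly −32°C. At −18°C, I'd estimate that over half of the solution remains unfrozen, so the tissue will be soft even if the surrounding OCT feels firm. A 4 µm section is likely to compress and drag, and displacements under a micrometre would visibly put Z-lines out of register. That could easily affect a fifth of fibres, and it would recur in every animal. Neither deconvolution nor secondary-only controls would expose it.

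I therefore couldn't conclude that normal muscle has this much misalignment. Some real Z-line offset occurs, but cutting distortion is my likeliest reading of these patches. I'd recut at about −30°C or colder, change the block's orientation to the blade, and see whether the patches diminish or follow the cutting direction. I'd count them as biological only if they persisted in confocal stacks of fixed, unsectioned fibre bundles.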